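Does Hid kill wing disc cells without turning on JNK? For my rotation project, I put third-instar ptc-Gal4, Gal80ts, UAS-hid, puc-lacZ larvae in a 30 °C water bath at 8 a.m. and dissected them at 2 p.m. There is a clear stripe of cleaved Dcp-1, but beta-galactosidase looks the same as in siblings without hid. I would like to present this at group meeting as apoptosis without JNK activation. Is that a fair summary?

Not yet, because puc-lacZ takes hours longer to appear than cleaved caspase does. Repeat the experiment, but at 2 p.m. move the vials to 18 °C and dissect at 8 p.m., treating the siblings identically. Expect reporter in both dying and surviving cells. The timing is approximate, so if staining remains at baseline, try a longer recovery first.

Resist heating overnight to boost the signal. Cells deep in apoptosis lose the reporter, so 16 h plus recovery could leave you wrongly convinced that only survivors respond.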